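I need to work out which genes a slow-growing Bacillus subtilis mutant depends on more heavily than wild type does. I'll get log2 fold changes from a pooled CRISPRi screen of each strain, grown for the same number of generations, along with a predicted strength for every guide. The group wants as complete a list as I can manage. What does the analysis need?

Above all, I should compare the strains' fitted fitness at zero predicted strength as well as taking the area between curves. In M. tuberculosis, area can miss genes that start out very sensitive and get more so, because some show no dose response. Whether I'll gain genes in Bacillus is uncertain, but both scores come from the same fits.

I'll keep flat, heavily depleted curves, leave the intercepts free, and subtract wild type's intercept from the mutant's. Any gene whose 95% posterior interval excludes zero on either score goes on my candidate list, tagged by score.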